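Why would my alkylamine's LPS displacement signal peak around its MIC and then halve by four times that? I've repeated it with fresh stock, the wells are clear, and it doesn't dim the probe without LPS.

My best bet is that, at higher concentrations, your amine forms mixed micelles with LPS that take the probe back up. Initially it displaces the dye and the signal rises, but further amine builds a greasy assembly in which the dye probably crowds together and quenches itself. The fall can start below the amine's own critical micelle concentration. Clear wells don't exclude submicron particles, and your control without LPS wouldn't show an effect that needs both components. Nor does a normal colistin or polymyxin curve validate your range.

The next possibility is that the neutralised LPS complexes settle or stick to the plate, carrying dye with them. Less likely, the amine forms its own micelles, which change how the amine and probe are distributed, although that alone would usually flatten the curve rather than halve it.

The mechanism isn't certain, and the quickest useful test is to repeat the series at half and twice your LPS concentration, keeping the probe fixed and normalising each to its own controls. If the peak moves with the LPS, the amine-to-LPS ratio is responsible, which supports mixed aggregates. If it stays put, suspect self-association and measure the critical micelle concentration in your assay buffer, for example with pyrene.

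Read that plate at 5, 15, 30 and 60 minutes, then mix and read again. A decline that reverses on mixing indicates settling, while one that eases in a low-binding plate indicates adsorption. Reading earlier or changing plates should help with those. If you have access to dynamic light scattering, compare LPS alone, amine alone and the mixture at the peak and at four times that concentration.

For now, show the whole curve, but measure binding on the rising limb, starting with one eighth, one quarter, one half and one times the MIC. Compare compounds there at matched molar concentrations, since higher doses could reverse a ranking. Leave the falling points out of fits, and don't treat the peak as saturation or interpret the fall as weaker binding. If you need binding evidence in that upper range, use zeta potential or ITC. The match with the MIC may be coincidental, especially if the peak moves with LPS, so check membrane permeabilisation in cells before linking the two.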